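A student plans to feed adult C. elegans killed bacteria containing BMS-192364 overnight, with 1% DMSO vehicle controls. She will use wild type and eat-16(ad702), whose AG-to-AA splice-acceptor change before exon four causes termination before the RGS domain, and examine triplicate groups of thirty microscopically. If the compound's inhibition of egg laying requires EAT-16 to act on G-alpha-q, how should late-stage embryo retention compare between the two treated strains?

I'll follow the compound from the food to the embryos she counts. Killed bacteria should metabolise little of it, and whatever stays on the plate is left behind for both strains. Once inside, on the stated hypothesis, it acts through EAT-16 to damp G-alpha-q signalling and suppress egg laying. Since eat-16 mutants feed abnormally, they could take in less. Their intake would have to fall below the effective dose to mimic resistance, which seems unlikely with overnight exposure to a clearly active concentration, and it would not reverse the predicted direction.

Next I ask whether the mutant could still make the target. C. elegans can sometimes splice at an altered acceptor, so a little normal message isn't impossible. However, the described product ends before the RGS domain, which is the part needed to switch off G-alpha-q. To erase the strain difference, correct splicing would have to restore enough protein for a nearly normal drug response. That is unlikely for an allele with a clear loss-of-function phenotype, and a trace would more plausibly leave a small residual response.

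Finally, each fertilised egg is either laid or keeps developing in the uterus. Blocking laying therefore turns early embryos into late ones, and some may hatch internally overnight, so she should count those as retained. Mutants tend to lay early and carry fewer eggs even without drug, which makes each strain's own DMSO control the right baseline. Scoring developmental stage also helps distinguish delayed laying from differences in egg production.

I expect treated wild type to retain many late-stage embryos, well above its vehicle control, while treated eat-16(ad702) animals retain few or none and stay close to theirs. The mutant should be largely resistant. That result would support a requirement for EAT-16, although it would not by itself show that the compound binds it.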